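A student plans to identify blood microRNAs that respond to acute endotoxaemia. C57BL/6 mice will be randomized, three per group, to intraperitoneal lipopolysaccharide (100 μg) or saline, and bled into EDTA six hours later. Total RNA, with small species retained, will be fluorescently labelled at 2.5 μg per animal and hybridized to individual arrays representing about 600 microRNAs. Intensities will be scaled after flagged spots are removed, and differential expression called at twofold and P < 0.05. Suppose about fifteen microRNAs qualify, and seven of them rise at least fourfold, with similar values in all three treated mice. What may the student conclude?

The first thing I would trace is where the RNA comes from. As described, this is whole blood, so the microRNA comes largely from red cells and reticulocytes, with contributions from leukocytes and platelets and very little from plasma. Six hours after lipopolysaccharide, lymphocytes and platelets have typically fallen and the neutrophil share has risen. A microRNA carried mainly by one of those populations could shift severalfold without any cell changing its expression. That would still be a real response in blood, but it limits what can be said about mechanism.

From there, extraction retains the small species, and any sequence preferences in recovery, labelling or hybridization apply to both groups and largely cancel in the ratio. Loading equal RNA and scaling the arrays makes the measurement relative. To manufacture fourfold increases, though, scaling would have to be badly wrong in the same direction for all three treated mice, and it would move many probes together. With only about fifteen of 600 qualifying, that is unlikely. Cross-hybridization could blur which member of a closely related family rose, but something would still have had to rise.

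Chance also deserves a look, since 600 tests could give up to about thirty hits at P < 0.05 alone. The twofold filter removes many of those, although some marginal or dim hits may be spurious. Noise is much less likely to produce seven fourfold increases that agree across separate animals and arrays, provided the treated signals are clearly above background.

The student may conclude that acute endotoxaemia changes the blood microRNA profile at six hours, and that the seven strong hits are very likely real increases in relative abundance. I would expect them to hold up by RT-qPCR, while the other eight or so are more tentative. Claiming induction within a particular cell type would require blood counts and sorted cells.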